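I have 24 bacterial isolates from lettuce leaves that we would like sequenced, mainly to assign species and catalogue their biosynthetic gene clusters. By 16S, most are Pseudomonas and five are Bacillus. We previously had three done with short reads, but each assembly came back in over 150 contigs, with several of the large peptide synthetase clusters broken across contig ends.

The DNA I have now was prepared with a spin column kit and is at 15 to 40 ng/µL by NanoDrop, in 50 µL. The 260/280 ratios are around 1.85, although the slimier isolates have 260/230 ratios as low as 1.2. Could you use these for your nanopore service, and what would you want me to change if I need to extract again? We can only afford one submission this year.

Some of these preps would probably work, but with only one submission I would extract all 24 again. Column DNA often assembles well, but longer fragments give you a better chance of spanning the repetitive synthetase modules. NanoDrop can also overestimate concentration considerably, and a 260/230 of 1.2 suggests polysaccharide or guanidine carryover, which can reduce sequencing yield.

For the new extractions, I would make these changes:

- Grow each isolate from a single colony in LB without added sugar or glycerol, and harvest in late exponential phase to limit slime and spores. Wash slimy pellets once or twice in 1 M NaCl.
- Use a high molecular weight kit with RNase A, and avoid overloading it. CTAB extraction is a cheap alternative and the better choice for persistently slimy isolates.
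- Pretreat the Bacillus with 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C.
- After lysis, mix by inversion and use wide-bore tips. Let the DNA dissolve overnight in 10 mM Tris, pH 8, then store it at 4 °C and ship it chilled.
- Aim for about 1 µg at 20 ng/µL or more by Qubit, with a 260/280 of 1.8 to 2.0 and a 260/230 near 2.0. Most DNA should run at or above 20 kb on a gel, with little smearing.

Try the method on one Bacillus and your slimiest Pseudomonas before doing the rest. If repeating everything is impractical, keep any existing preps that come close to those targets and clean the borderline ones with SPRI beads, allowing for some loss.

When submitting, confirm the input requirement with us and request native ligation barcoding, which preserves read length, with at least 50-fold coverage. That is roughly 8 Gb in total, normally within one flow cell's capacity. Most genomes should assemble into one or a few contigs, suitable for species assignment by average nucleotide identity and cluster detection with antiSMASH. Send your existing short reads too, as they can polish those three assemblies.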